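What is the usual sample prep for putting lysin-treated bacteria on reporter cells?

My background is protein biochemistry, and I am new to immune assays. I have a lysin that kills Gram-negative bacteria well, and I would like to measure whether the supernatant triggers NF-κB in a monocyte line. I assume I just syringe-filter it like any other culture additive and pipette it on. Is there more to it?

Best answer: Yes, because that syringe filter could hand you a false negative. The suspected reason, still unconfirmed, is that lysin sticks the stimulatory molecules together in lumps too big for 0.22 µm pores. Let the enzyme do the sterilizing instead. Raise the dose or time until 100 µL, plated with leftover lysin neutralized, yields zero colonies after at least one night at 37°C. Then put that supernatant on your cells unfiltered. Run a filtered share next to it to see whether your lysin behaves this way, and believe the unfiltered wells if the filtrate reads lower.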